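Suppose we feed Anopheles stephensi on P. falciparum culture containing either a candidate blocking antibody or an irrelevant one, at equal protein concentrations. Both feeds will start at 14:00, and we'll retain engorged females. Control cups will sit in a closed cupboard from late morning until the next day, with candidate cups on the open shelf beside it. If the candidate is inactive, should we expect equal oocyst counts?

Best answer: Nonspecific effects of added protein are the usual concern, but your matched irrelevant antibody covers those.

I'd look at the storage, which divides your animals along exactly the same line as the treatment. An inactive treatment inherits the effect of anything that travels with it, and equal feeding doesn't guarantee equal conditions afterwards.

Your controls get darkness and your candidates get room light. I suspect the controls will carry more oocysts, making a useless antibody look protective.

The grounds come from Anopheles coluzzii, where darkness around an afternoon meal increases prevalence and intensity despite matched timing and similar meal sizes. Nobody knows why, and it needs verifying in your species. To check, split one cohort, fed on one control culture, between dark and lit cups in one incubator over several feeds. For the antibody test, treat all cups alike: dark for three hours before feeding, under foil during it, and boxed for about 18 hours afterwards.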